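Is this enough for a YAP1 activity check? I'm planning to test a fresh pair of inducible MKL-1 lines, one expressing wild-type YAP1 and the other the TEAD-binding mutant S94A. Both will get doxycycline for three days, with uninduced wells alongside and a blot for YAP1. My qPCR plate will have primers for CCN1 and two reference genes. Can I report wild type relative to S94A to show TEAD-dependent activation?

Yes, you can. Whether S94A is a fair baseline depends on what you measure. The trouble comes with viral T antigen: in MKL-1, the mutant pushes those transcripts up while wild type brings them down, so their ratio overstates repression and each needs comparing with induced GFP. Your target is CCN1, which S94A does not induce in these cells. It is a good negative control for your plate.

Run the ordinary calculation. For every biological replicate, subtract the mean reference-gene Ct from the CCN1 Ct to get ΔCt. Subtract the induced S94A ΔCt from the induced wild-type ΔCt to get ΔΔCt. Provided your primers amplify with close to full efficiency, the fold change is 2^(−ΔΔCt). Do the statistics on the ΔCt values.

Your uninduced wells will show whether the lines start alike, and your blot will show whether they make comparable amounts of YAP1. With those routine checks in place, go ahead with the two lines and use S94A as the calibrator.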